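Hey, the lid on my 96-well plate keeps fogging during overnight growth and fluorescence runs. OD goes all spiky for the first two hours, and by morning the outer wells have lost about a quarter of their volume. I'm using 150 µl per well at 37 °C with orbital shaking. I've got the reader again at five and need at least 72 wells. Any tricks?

Your best bet for tonight is an anti-fog treated, prewarmed lid with taped edges. The early spikes are almost certainly condensation on a lid that's cooler than the culture, and the volume loss is evaporation around the rim.

1. Coat the lid now. Cover the inside with a few ml of 0.05% Triton X-100 in 20% ethanol for 30 seconds, pour it off, and let it dry completely in the hood, allowing at least 30 minutes. Water will then form a clear film instead of droplets.
2. Warm the reader, medium, plate and lid to 37 °C for half an hour, and load quickly. If the reader has condensation control, set the top 1 to 2 °C warmer than the bottom.
3. Use rows B to G across all 12 columns, which gives you 72 wells without the corners. Fill rows A and H with 250 µl of water, keeping a few wells for 150 µl medium blanks. Twelve samples will still be on an edge, so spread your replicates to avoid having any condition entirely in columns 1 and 12. If the plate has a moat or spaces between wells, part fill those with sterile water.
4. Run one layer of thin tape around the lid seam, leaving a couple of small gaps because growth and fluorescent protein maturation need oxygen. Check that the plate sits flat and nothing can snag.

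Stay for the first 20 minutes and watch the blanks. If they spike too, look for remaining fog. If only the cultures spike, look for bubbles, clumps or splashes, and slow the shaking if medium is reaching the lid.

Tomorrow, compare edge and inner replicates. If the edges still lose more than about 10%, try an optically clear, gas-permeable seal such as Breathe-Easy, checking its background and reading fluorescence from below if possible. Failing that, split the samples across two runs in the inner 60 wells, with shared controls.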